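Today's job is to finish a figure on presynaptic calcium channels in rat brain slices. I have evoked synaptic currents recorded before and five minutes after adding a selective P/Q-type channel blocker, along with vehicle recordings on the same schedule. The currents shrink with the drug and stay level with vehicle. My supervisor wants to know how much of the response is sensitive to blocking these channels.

Could other release proteins have declined too? I would worry about that after days of RNAi, when silencing one active-zone gene can pull down its partners' expression. But these currents were measured five minutes into drug treatment, too early for changes in mRNA to deplete synaptic proteins. I can skip a partner panel and use the ordinary calculation. I will take the after-to-before amplitude ratio for each cell, divide by the mean vehicle ratio and subtract from one. Then I will average within animals and report the blocker-sensitive fraction with its confidence interval.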